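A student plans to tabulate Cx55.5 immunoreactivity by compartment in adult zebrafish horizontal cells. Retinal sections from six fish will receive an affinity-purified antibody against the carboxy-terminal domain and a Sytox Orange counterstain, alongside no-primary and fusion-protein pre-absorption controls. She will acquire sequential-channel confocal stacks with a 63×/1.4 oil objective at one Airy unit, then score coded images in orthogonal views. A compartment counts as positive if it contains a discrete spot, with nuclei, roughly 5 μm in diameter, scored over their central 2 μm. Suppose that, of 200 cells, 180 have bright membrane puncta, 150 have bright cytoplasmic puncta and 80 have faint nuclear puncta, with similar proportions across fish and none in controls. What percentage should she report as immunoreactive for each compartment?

The faint nuclear spots deserve the closest look, because the detector records any light that passes the pinhole, including some from bright puncta above or below the focal plane. With a 1.4 NA objective at one Airy unit, axial resolution is roughly 0.5–0.8 μm, perhaps somewhat worse deep in a section. The central 2 μm of a 5 μm nucleus lies about 1.5 μm from its edge, or two to three times that width. Only a small fraction of an outside punctum's light would reach it, mostly as a spread-out haze. If the nuclei held no antigen, orthogonal views would show dark centres or tails that brighten towards an external source. Her criterion of a discrete spot in those views separates such tails from objects that peak inside the nucleus.

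Sytox Orange leakage or tissue autofluorescence could also put signal in the antibody channel. Sequential acquisition limits the leakage, and both sources would remain in the no-primary and pre-absorbed sections, as would nonspecific secondary binding. Those controls are blank, so these explanations do not hold up.

Pre-absorption does leave open whether the antibody recognizes a related epitope on another protein, and a carboxy-terminal antibody cannot distinguish full-length connexin from a fragment carrying that domain. This limits claims about molecular identity, but it does not alter a table of immunoreactivity.

She should report 90% for membrane (180/200), 75% for cytoplasm (150/200) and 40% for nucleus (80/200). The categories overlap, so they need not sum to 100%. I would label them as Cx55.5 carboxy-terminal immunoreactivity and note that the nuclear puncta were faint and scored only in the central 2 μm, so any confined to the nuclear periphery were not counted.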